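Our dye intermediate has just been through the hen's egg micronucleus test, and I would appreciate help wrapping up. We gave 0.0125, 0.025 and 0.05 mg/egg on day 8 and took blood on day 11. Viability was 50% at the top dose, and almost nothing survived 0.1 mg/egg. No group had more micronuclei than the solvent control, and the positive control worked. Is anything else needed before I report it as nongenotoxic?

Run a new range-finder with one application on day 9, extending past 0.5 mg/egg if the intermediate stays in solution. Reaching higher doses is the purpose of the change, so simply moving your three existing doses to a later day would achieve little.

Your embryos are dying far below 1 mg/egg. Under those conditions, the amount needed to produce micronuclei may be more than a day-8 embryo can survive, and a working positive control cannot rule that out. Waiting a day can raise the tolerated amount roughly twofold to tenfold.

Once you know the highest day-9 dose giving at least 40% viability, test it and at least two lower doses alongside both controls. Start with up to 18 eggs where you expect deaths. Keep the blood collection on day 11, read 1,000 erythrocytes in each of six survivors per group, and apply your usual acceptance and response criteria.

Support for this follow-up comes from few compounds, so check that any increase is dose-dependent or repeats. Hold the report until you have that result.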